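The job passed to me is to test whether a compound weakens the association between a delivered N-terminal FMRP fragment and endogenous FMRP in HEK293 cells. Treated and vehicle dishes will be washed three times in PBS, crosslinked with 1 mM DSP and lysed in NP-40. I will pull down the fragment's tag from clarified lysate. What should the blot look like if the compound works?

Amines in the medium could consume the DSP, but three PBS washes dispose of that concern.

What holds my attention is that clarification selects on size, and size depends on the association I am measuring. When the outcome helps decide what gets recorded, groups can differ merely in what they omit. Countries that leave emergency department deaths out of inpatient records appear better at treating heart attacks for this reason.

My unrecorded cases would be in the pellet. DSP probably links the most extensively associated FMRP into insoluble networks. I therefore expect weak bands in the vehicle lane. If the compound loosens the assemblies, more material might escape the spin, making the treated lane look equal or even stronger. I cannot predict that difference, and could dismiss an active compound.

The way out rests on a fact about this bait: it is mostly insoluble after 0.5–1 mM DSP, yet soluble after 1–10 µM. A couple of halvings will not get me there. I will pencil in 10 µM for 30 minutes at room temperature and first test zero plus 0.5–100 µM, with and without compound. Reducing blots of equal cell equivalents will give pellet-to-supernatant ratios for both proteins. I will use the highest dose that raises neither ratio in either group, and look for larger species on a non-reducing gel to check that it still crosslinks.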